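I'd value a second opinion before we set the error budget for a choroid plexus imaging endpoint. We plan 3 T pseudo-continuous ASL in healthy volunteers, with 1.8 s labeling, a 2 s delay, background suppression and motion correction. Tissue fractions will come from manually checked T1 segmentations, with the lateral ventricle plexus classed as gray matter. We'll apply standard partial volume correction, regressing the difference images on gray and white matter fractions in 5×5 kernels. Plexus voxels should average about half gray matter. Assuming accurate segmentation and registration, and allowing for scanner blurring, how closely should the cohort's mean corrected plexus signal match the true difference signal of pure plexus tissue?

With segmentation, registration and blurring accounted for, I can set geometric errors aside. Motion correction and background suppression should keep artifacts modest, and random noise will shrink in the cohort mean. What averaging cannot remove is an error in the regression model itself.

The model assumes one gray matter signal per kernel. A kernel reaching the thalamus or hippocampus will pull the plexus estimate toward that tissue, probably downward. That matters at the margins, but less where the plexus is surrounded by ventricular fluid.

That fluid makes me look at the other assumption. Regressing on gray and white matter alone treats CSF as having zero difference signal. Yet the plexus passes water readily from blood to CSF, and the earliest labeled water is 3.8 seconds old at readout. Label reaching CSF also decays slowly, with a T1 of around four seconds. I therefore expect real signal in the fluid beside the plexus. Background suppression will not remove it, because it suppresses static magnetization while largely preserving the label difference.

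In a voxel that is half plexus and half CSF, the measurement is half the plexus signal plus half the CSF signal. The correction effectively doubles this, returning their sum. If adjacent CSF carried a fifth of the plexus signal, purely as an illustration, the estimate would be 20 percent high. Kernel mixing could offset some of that, but I would not rely on cancellation.

So I would not budget for agreement within a few percent. I expect a systematic overestimate, plausibly tens of percent, although I am much surer that the CSF contribution exists than of the net size. I would add CSF fraction as a third regressor and, since that signal may be concentrated near the plexus, check it with a long echo time ASL scan in a few volunteers before fixing the budget.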